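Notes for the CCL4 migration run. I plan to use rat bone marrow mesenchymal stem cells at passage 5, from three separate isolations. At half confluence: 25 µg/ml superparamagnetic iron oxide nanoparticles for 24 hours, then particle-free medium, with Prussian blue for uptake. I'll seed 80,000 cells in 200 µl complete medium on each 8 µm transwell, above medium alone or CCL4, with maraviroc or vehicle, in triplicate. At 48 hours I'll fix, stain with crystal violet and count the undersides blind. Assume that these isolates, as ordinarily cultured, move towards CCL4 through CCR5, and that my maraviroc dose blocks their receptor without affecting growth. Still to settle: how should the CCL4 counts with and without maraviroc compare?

The assumed CCR5 response belongs to ordinarily cultured cells, whereas the assay uses iron-loaded ones, so the first question is whether labelling removes that response. Iron oxide can alter oxidative state, the cytoskeleton and receptor expression. A general change in motility would affect both drug and vehicle wells and largely cancel, but loss of CCR5 signalling would not, because it would erase the difference being measured. That would require a severe effect, however, and 25 µg/ml for 24 hours followed by particle-free medium is a modest exposure that these cells usually tolerate with migration preserved. Prussian blue shows only uptake, so an unlabelled arm would be needed to claim that labelling has no effect at all.

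The second question is whether 48 hours in complete medium could hide the response. The CCL4 gradient will decay, serum will support background movement, and cells may divide after crossing. Maraviroc is stipulated not to affect growth, so division should scale both counts similarly. Background movement does not cancel from a ratio, and it will shrink the apparent percentage inhibition. Eliminating the difference would require the early chemotactic advantage to be swamped or both undersides to become confluent. With 80,000 cells on a small insert, crowding is worth watching, but some compression of the difference is likelier than its disappearance. Serum should be matched above and below the membrane, and the upper face wiped thoroughly before counting.

CCL4 with vehicle should therefore give the highest counts, and CCL4 with maraviroc should give clearly fewer, falling towards the medium-alone level but not to zero. Maraviroc should change the medium-alone counts little, although a small drop could reflect CCR5 ligands secreted by the cells. For each isolation, the informative comparison is the CCL4 increment over its matching medium-alone control, with and without drug. Loss of most of that increment would show that the labelled cells retain CCR5-dependent migration towards CCL4.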